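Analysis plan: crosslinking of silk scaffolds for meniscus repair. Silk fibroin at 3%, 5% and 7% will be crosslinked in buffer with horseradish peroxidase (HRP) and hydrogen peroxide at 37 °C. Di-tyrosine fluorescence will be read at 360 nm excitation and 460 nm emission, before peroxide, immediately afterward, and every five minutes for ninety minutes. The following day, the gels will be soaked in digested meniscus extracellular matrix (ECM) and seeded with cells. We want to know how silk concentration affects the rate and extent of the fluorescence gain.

Each well will be corrected by ordinary baseline subtraction.

We considered whether the ECM calls for anything more. When ECM is in a well with both HRP and peroxide, its background fluorescence can fall during the first ten minutes or so. A starting baseline then understates the gain, and ECM-only wells zeroed at their minimum are needed. In this design, the ECM arrives a day after the last reading. The measured wells contain only silk, buffer and reagents, so they have no ECM background to lose.

The analysis will proceed as follows.

1. We will take the pre-peroxide reading as F(0), unless the addition appreciably dilutes the well, in which case we will use the first reading afterward.
2. We will calculate F(t) − F(0) for each well.
3. We will plot the mean and spread at each silk concentration.
4. Where curves level off, we will compare plateau heights and the times taken to reach half of them.

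Gel formation will be confirmed separately before soaking.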